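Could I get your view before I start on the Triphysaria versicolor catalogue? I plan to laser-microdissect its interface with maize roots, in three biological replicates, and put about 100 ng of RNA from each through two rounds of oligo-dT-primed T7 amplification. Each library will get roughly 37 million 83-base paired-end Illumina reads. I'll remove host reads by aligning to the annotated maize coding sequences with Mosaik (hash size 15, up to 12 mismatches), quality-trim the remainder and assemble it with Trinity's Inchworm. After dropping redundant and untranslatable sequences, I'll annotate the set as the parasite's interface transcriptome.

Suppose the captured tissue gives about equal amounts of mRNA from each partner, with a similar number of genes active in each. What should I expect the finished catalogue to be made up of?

Let's draw a maize transcript and mark where our reads land. Two rounds of oligo-dT-primed amplification leave mostly the last few hundred bases before the poly(A) tail. Much of that is 3′ untranslated region, which our coding-sequence reference omits. Allowing 12 mismatches cannot help when the sequence is absent.

A small leak wouldn't matter, but maize 3′ untranslated regions commonly run to a few hundred bases, so roughly half the host reads could escape. With equal starting contributions, about a third of the remaining reads would be maize, easily deep enough to assemble.

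Would dropping untranslatable sequences rescue us? It will remove many of these contigs, but others will carry chance reading frames or remnants of coding sequence. It will also discard genuine parasite contigs, which have the same 3′ bias.

We should therefore expect a mixed catalogue of mostly short 3′ fragments, with a Triphysaria majority and a substantial maize minority, very roughly a tenth to a third depending on the translation filter. Many maize contigs will lack protein matches and could pass for novel parasite genes. Before annotating, we should filter against the maize genome and full transcripts, then screen the contigs by nucleotide identity against maize and host-free Triphysaria sequences.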